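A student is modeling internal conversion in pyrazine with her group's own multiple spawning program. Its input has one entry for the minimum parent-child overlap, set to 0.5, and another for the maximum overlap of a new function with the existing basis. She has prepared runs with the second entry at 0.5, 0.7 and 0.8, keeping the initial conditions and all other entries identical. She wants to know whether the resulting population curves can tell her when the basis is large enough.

The answer follows from how a population curve is generated.

First, population can move to another electronic state only if basis functions exist there to receive it. The program supplies them by spawning children in regions of strong nonadiabatic coupling.

Second, a child receives amplitude efficiently only if it overlaps its parent. At the spawning point, the program therefore requires |S(parent, child)| > a, where S is the overlap and a is a lower bound.

Third, a child that duplicates another function adds little and makes the overlap matrix nearly singular. After back-propagation to the start of spawning mode, it must therefore satisfy |S(child, existing)| < b.

Fourth, acceptance requires both inequalities. For a given candidate, increasing a makes acceptance harder, while increasing b makes it easier.

Fifth, suppose that a and b are the same number, as they are in FMS90, where both equal omax. Raising that number relaxes one condition while tightening the other. Useful children then fail the first test near 0.9 and the second near 0.1, and either loss can slow the decay. Such a scan is no convergence series, which is why FMS90 users choose an empirical compromise of 0.4 to 0.6.

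The fifth step does not hold for this student. Her program has two entries, and a stays at 0.5 while b rises. Her scan relaxes only the redundancy condition, so she has no reason to confine it to the FMS90 range.

She should proceed as planned. She runs all three settings, confirms that norm and energy remain well behaved, and overlays the averaged populations. If the curves stop changing within the precision she needs, she takes the least expensive setting on that plateau. This establishes stability with respect to the redundancy limit, while accuracy would have to be judged against exact quantum dynamics.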